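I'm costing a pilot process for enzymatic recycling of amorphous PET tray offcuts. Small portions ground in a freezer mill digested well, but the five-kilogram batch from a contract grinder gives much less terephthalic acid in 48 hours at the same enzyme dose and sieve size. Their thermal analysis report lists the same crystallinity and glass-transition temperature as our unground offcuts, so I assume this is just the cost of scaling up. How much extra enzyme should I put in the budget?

Hold off on that figure until you know whether grinding changed the feed. Noncrystalline PET has a mobile part that enzymes attack easily and a rigid part that resists them. Milling can shift material from the first to the second without adding crystals, probably because of frictional heating. The report would miss this. You need the height of the glass-transition step, which comes from the mobile part alone.

Dry the contract powder, your freezer-milled powder and some unground offcuts at room temperature. On a DSC calibrated for heat capacity, heat three 5–10 mg samples of each from 0 to 300 °C at 10 °C/min. Read the first heating, because a second shows only remelted material.

Project the baselines on either side of the glass transition to its midpoint, keeping clear of relaxation and cold-crystallization peaks. If you cannot avoid them, switch to a modulated scan and read the reversing signal. At this heating rate, the separation in W/g multiplied by 6 s/K gives ΔCp. With the melting enthalpy ΔHm and cold-crystallization enthalpy ΔHcc, work out three fractions:

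- The crystalline fraction is (ΔHm − |ΔHcc|)/(140 J/g).
- The mobile fraction is ΔCp/(0.405 J/(g·K)).
- The rigid fraction is one minus the other two.

All three should match the offcuts. Provisional, unvalidated margins are three percentage points for crystallinity and five for the others. Adjust them to your repeatability, since an error of just 0.02 J/(g·K) moves the mobile fraction five points.

If the contract powder has clearly lost mobile material and gained rigid material, reject it as a basis for costing. Have fresh offcuts pre-frozen in liquid nitrogen and milled cold, then price that cooling against extra enzyme. The link to yield rests on limited evidence, so get both prices from dose curves on cooled and uncooled powder of one sieve size, and see whether release follows the mobile fraction.

If everything matches, examine mixing and pH control next, remembering that DSC can miss damage confined to particle surfaces.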